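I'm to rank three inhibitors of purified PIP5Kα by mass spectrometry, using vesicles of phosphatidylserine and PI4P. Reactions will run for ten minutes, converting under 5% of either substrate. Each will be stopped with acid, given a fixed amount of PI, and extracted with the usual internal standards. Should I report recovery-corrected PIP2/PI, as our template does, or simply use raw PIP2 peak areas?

Substrate exhaustion is the obvious worry, but conversion below 5% disposes of it.

What makes me pause is dividing by one lipid while perturbing the synthesis of its relative. A reference that sinks with the signal conceals the loss, much as a resistant topoisomerase can look drug-sensitive when DNA breakage is scaled to its own collapsed maximum. In cells, prolonged PIP5Kα/γ knockdown can lower PI, making depleted PIP2 look maintained.

But that requires the treatment to reach the reference. My PI comes from a pipette after the enzyme is dead, so every tube receives the same amount whatever the inhibitor did. Raw areas would only expose me to extraction and injection noise. I'll keep the template, correct each lipid by its standard, and rank the compounds by PIP2/PI relative to vehicle.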